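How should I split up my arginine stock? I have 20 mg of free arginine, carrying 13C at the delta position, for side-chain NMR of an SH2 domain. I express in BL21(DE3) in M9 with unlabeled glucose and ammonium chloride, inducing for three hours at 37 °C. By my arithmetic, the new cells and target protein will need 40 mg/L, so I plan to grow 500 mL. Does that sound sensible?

**Best answer:** Put all 20 mg into 250 mL, which gives 80 mg/L. Add it at an OD600 of about 0.6 and induce 30 minutes later.

Your arithmetic assumes that feedback inhibition leaves the cells using only the arginine you supply. In practice, incorporation follows an S-shaped curve, staying low up to about 40 mg/L and passing 85% at 80–120 mg/L. The larger culture would give you more protein but probably less arginine signal.

Other labs have had mixed results, so check your sample. Record 1H–13C HSQC spectra of it and of a concentrated unlabeled preparation. Average the labeled-to-reference height ratios of the methyl peaks to get s. Take the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, skipping reference peaks close to the noise. The mean of 0.011 × R/s approximates your labeled fraction. If it is disappointing, try small cultures across 40–160 mg/L and use the lowest dose on the plateau.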